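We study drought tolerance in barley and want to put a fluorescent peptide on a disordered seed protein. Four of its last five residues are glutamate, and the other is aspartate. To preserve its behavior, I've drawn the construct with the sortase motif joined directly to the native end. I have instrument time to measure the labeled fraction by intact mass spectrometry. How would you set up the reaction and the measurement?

Put a single glycine between the native end and the motif before you clone. Disorder makes the site accessible, but an acidic cluster right beside it can still leave ligation unfinished after hours. One glycine can bring it close to completion in about four hours with little change to your protein. If degradation forces you to hurry, use ten residues of glycine and serine and expect nearer half an hour. Either way, keep the extra glycine following the motif.

For the pilot, start with 50 µM protein and 10 µM heptamutant sortase at room temperature, pH 6.8 and 50 mM NaCl. Add your fluorescent peptide at the concentration you can afford at scale. My estimates assume 10 mM triglycine and come from a narrow range of proteins, so yours may take longer.

Collect a spectrum every 30 minutes for four hours. After deconvolution, the labeled fraction is product area over the combined product, substrate and hydrolysis areas. Include acetonitrile adducts at +41 Da with their parents. Harvest when product plateaus, then compare it spectroscopically with unmodified protein.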